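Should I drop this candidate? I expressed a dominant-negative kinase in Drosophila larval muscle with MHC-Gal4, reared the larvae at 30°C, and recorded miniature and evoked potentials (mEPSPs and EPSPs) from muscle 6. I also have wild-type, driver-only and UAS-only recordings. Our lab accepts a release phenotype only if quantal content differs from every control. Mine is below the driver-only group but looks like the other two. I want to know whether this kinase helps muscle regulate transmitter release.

Keep it for now, because your controls are different baselines. At 30°C, a muscle driver alone can shrink minis by roughly a third while quantal content rises by about half in compensation. Blocking that compensation returns quantal content to the wild-type level, so your rule can reject a real hit.

Calculate quantal content per junction as mean EPSP divided by mean mEPSP, using larvae reared together. Compare heterozygous driver with wild type first to measure the offset. Then test the kinase group against the driver, and compare UAS-only with wild type to check for leak or insertion effects. Driver-sized minis with smaller EPSPs could mean either lost compensation or reduced baseline release.

Next, repeat at 25°C with all controls, confirming expression because cooling weakens Gal4. Heat can itself limit compensation. Before claiming a homeostatic defect, show that a receptor impairment with comparably small minis is compensated under your conditions, and check input resistance and bouton number. These effect sizes come from one laboratory, so rely on your own driver measurements.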